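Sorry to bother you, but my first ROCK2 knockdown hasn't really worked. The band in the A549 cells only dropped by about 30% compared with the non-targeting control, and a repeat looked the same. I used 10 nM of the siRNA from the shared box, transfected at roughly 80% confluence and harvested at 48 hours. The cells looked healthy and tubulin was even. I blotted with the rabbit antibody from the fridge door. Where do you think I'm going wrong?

My first bet is that the cells were too dense, though there are four reasonable suspects, in this order:

1. Delivery is often poor at 80% confluence. Aim for 30 to 50%, or reverse transfect about 150,000 cells per six-well well with 20 nM siRNA and 5 µl RNAiMAX, complexed in Opti-MEM.
2. The protein may need longer to disappear, so harvest at 72 and 96 hours.
3. The shared siRNA may be degraded or ineffective. Check that it targets human ROCK2, and try two fresh, independent siRNAs.
4. The antibody may also detect ROCK1, which runs at almost the same size, around 160 kDa, and would mask your knockdown. Even weak cross-reactivity can matter if your cells have much more ROCK1 than ROCK2. Look up its datasheet today, and switch to a knockout-validated one if in doubt.

To separate these in one go, include a proven siRNA against something like GAPDH, and collect spare wells for qPCR at 48 hours. If that control fails, the problem is delivery. If it works but ROCK2 mRNA stays high, replace the siRNA. If the mRNA falls by 80% or so but the band persists at 96 hours, suspect the antibody, and see whether knocking down ROCK1 as well removes the remaining band.

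Load a half-amount lane of control lysate too, since a saturated blot can hide a decent knockdown. If fresh siRNAs still disappoint, move to lentiviral shRNA or CRISPR.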